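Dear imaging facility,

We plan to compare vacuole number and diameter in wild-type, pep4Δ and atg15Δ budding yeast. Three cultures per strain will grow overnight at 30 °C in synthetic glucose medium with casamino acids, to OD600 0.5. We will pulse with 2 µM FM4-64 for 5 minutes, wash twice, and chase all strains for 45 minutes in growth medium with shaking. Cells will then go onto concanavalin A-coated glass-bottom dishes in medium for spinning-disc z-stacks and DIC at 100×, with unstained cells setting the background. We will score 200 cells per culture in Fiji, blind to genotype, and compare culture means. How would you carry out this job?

FM4-64 reaches the vacuole by endocytosis, so the comparison depends on the dye outlining the same compartment in all three strains. If a mutant delivered it slowly, labelled endosomes could be counted as small vacuoles, and unstained cells would not reveal the mistake. However, Pep4 and Atg15 act in degradation within the vacuole and are not required for dye delivery. A 45-minute chase after a short pulse should leave mainly vacuolar staining, with DIC providing a separate view of the larger compartments.

A more specific concern is that both mutants retain membranes inside the vacuole. Undigested autophagic bodies and endosomal vesicles could make the lumen granular or fluorescent and confuse the count. Heavy accumulation of autophagic bodies mainly follows starvation, though, and these cells are at OD600 0.5 in glucose with casamino acids and remain in medium for the chase and imaging. Some internal signal is still possible, but small vesicles within an enclosing rim should be distinguishable from adjacent vacuoles in confocal stacks. Any enlargement caused by retained material would be part of the phenotype being measured.

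Handling could also alter all the strains together, since vacuoles fuse in dilute solutions and fragment under high osmolarity. The long chase in growth medium allows recovery from the washes, and mounting in medium avoids a fresh osmotic shock. Concanavalin A holds the cells without compressing them. The dye pulse is light, but inadequate signal would be obvious against the unstained cells. Spinning-disc stacks limit light exposure and capture lobes above and below the midplane, allowing each diameter to be measured at its widest section.

None of these risks appears large enough to justify a change, so the job should go ahead as planned. It is likely to give a fair comparison of vacuole number and diameter during exponential growth.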